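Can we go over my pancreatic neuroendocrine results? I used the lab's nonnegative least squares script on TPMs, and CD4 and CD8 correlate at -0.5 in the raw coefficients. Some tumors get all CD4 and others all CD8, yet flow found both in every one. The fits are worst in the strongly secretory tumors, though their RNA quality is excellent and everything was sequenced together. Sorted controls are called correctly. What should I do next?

I would first look at per-gene expression and residuals in the worst tumors. My best bet is a few signature genes that are extremely high in the tumors, which trimming the reference won't catch. Least squares is dominated by large values, and because CD4 and CD8 profiles are so similar, one such gene can push all the T cell signal into either one. Sorted controls lack that background, so they can still pass. Given the flow results, don't interpret the -0.5 as biology.

Find each tumor's most highly expressed signature gene, remove that whole set from every tumor and the reference, and refit. Repeat until the correlation exceeds -0.3. Record both correlations and the removed genes, checking that few were lost and markers such as CD8A and CD8B remain. The cutoff is a rule of thumb, and reaching it doesn't prove accuracy.

If secretory genes such as CHGA, CHGB, INS or GCG dominate the residuals, first restrict the fit to immune-discriminating genes with little tumor expression. Add a tumor profile, ideally from purified cells or single-cell data, plus stromal profiles if missing. Downweighting abundant genes, identically in reference and samples, may make pruning unnecessary.

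Also check what share of total TPM the top twenty genes take. Hormone transcripts can depress every other TPM. Removing them and renormalizing improves comparability, but rescaling alone cannot change the split in ordinary NNLS. Inspect raw counts for CD3D, CD3E, CD8A and CD8B too. If there are only a handful, the immune signal is too thinly sampled, however good the RNA.

The references themselves may also be too similar. After pruning, refit a few hundred times, resampling signature genes. If CD4 and CD8 swap within one tumor while their sum holds steady, the split is unresolved. More discriminating markers or a mild ridge penalty may help, remembering that macrophages also express CD4.

To test the repair, computationally mix your sorted profiles at known ratios into an immune-poor secretory tumor, at about 1 to 10% total T cells. Failure only with tumor added implicates background, while failure without it implicates the signature. Then compare each subset against flow across tumors you didn't use for tuning. If the split remains unstable or pruning exhausts the markers, report total T cells from RNA and take the subset ratio from flow.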